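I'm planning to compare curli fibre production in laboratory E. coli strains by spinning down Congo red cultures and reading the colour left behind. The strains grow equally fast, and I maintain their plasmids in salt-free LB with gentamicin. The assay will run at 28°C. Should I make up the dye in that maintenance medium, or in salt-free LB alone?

Unequal growth is the usual concern, but your strains are matched there. I'd look instead at how you infer one process from an overall loss, because anything else causing loss gets added in. HIV researchers meet this when a drug raises viral protein in culture fluid even as particle release collapses, probably because their assay also counts soluble protein.

Your extra contributor could be precipitation. Gentamicin can bring Congo red out of solution in ordinary LB, and I suspect it will without salt too. You would score that pelleted dye as curli.

Use salt-free LB alone for every dye culture and control, since a gentamicin blank may precipitate differently from a culture. Grow the overnights under selection, then pellet and resuspend them in antibiotic-free broth. To settle the question for your medium, incubate and spin cell-free dye with and without gentamicin. The version you use should give no red pellet or loss of absorbance at 490 nm.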